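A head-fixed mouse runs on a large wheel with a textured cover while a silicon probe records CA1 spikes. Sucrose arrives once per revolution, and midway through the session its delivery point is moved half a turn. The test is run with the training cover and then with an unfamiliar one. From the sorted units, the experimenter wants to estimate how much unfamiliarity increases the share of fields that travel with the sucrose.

On a circumference L, a field tied to texture shifts by zero, and one tied to reward shifts by L/2. Fold each peak displacement Δ into d = min(|Δ|, L − |Δ|). Let G be the fraction of retained fields with d ≥ L/2 − w, where w is the distance at which fixed-reward shifts fall to chance.

Now consider what produces G. The first cover, tested before any other is encountered, gives G₁ = B, the baseline. As simple bookkeeping, the second gives G₂ = B + N + H + T, adding novelty, the history of coming second, and time with retesting. The obvious subtraction, G₂ − G₁, cannot isolate N.

We need a measurement that removes novelty while preserving order. Train on the second cover until revolutions match the first, giving G₃ = B + H + T′. Controls retested on their first cover estimate T and T′. After subtracting these, N ≈ G₂ − G₃ and H ≈ G₃ − G₁. Counterbalance the covers so that texture differences average out.

H can be large enough to keep CA1 mostly goal-referenced, although support is limited and comes from tactile belts. Laboratories differ for unexplained reasons, so estimate H on your own wheel.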